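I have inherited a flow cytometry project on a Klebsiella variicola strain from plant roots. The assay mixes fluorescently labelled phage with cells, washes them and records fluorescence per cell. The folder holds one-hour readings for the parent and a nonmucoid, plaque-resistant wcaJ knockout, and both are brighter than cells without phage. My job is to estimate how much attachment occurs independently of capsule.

A quick ratio of mutant to parent fluorescence could credit another receptor with binding that belongs to leftover polysaccharide. A nonmucoid wcaJ knockout can keep large polymer and collect most phage in an hour, although a lookalike mutant collects hardly any. My cytometer cannot tell what the phage is holding.

I need another capsule mutant and, above all, a gel. I will extract about 10⁹ CFU per strain with hot phenol and water, clear away protein, nucleic acid and lipopolysaccharide, and inspect polymer sizes on alcian blue-stained 12% SDS-PAGE. Lipopolysaccharide gets its own silver stain.

Then I will read matched suspensions at 10 and 60 minutes, subtracting each strain's no-phage median and stopping the parent before lysis. If only polymer-bearing mutants brighten, the residue is my leading candidate. If a mutant brightens without detectable polymer, double mutants are worth making.

Reports of this effect are inconsistent, so I must establish it here. I will complement the deletions and probe any band with capsule antiserum, since alcian blue also stains other polymers.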